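The choroid plexus, a small tissue in the brain's cavities, is rarely dissected by anyone studying fat. Yet a mouse line used to delete genes in brown fat also acts in a few of its cells. Tests on the obvious organs miss this, whereas a broad survey with a fluorescent reporter reveals it.

Stool DNA poses a similar problem. In short bowel syndrome, several genes of a bile acid pathway appear even when its products are nearly absent, probably because other bacteria supply similar genes. The more selective baiE is a better guide.

Both identifiers look exclusive until they are examined more widely, and both can give one population credit for what belongs to another.

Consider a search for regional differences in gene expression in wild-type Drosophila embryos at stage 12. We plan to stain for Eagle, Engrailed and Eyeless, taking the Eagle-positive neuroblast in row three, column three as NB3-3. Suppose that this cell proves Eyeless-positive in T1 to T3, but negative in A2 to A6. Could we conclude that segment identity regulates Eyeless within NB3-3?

The inference requires one rule to select the same cell in both regions. Like the mouse line, the rule may reach an unlisted cell, and Eyeless would then be misattributed as the stool genes are. The comparison prompts that suspicion, but only direct identification can say which cell is involved.

In this case it is known, and the conclusion fails. Thoracic hemisegments contain five Eagle-positive neuroblasts, while abdominal ones contain four. The fifth, provisionally NB3-4, lies at the chosen position and expresses both Msh and Eyeless. Add Msh to the stain, leave out the Engrailed-positive pair, and identify NB3-3 as the remaining Msh-negative neuroblast. In the thorax, read Eyeless in that cell, immediately lateral to NB3-4, and expect it to be negative.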